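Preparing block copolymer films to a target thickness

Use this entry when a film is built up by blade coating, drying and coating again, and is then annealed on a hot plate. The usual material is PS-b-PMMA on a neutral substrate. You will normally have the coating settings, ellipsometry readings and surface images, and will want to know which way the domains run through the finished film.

Base your prediction on the individual coats and how they join. Total thickness can mislead because each layer apparently microphase-separates before the boundary heals. The new domains slow mixing, so an early orientation can survive prolonged heating.

1. Measure thickness after each pass. Start with 1–3 wt% polymer in toluene, a blade speed of 15–35 mm/s and a gap near 50 µm. Adjust solvent, concentration and speed until thicknesses roughly add. This indicates that the first coat survives, whereas substantial dissolution should weaken the effect.
2. Anneal and image a film as thin as one coat, because this is the basis of your prediction. If it forms vertical cylinders, provisionally expect both layers to do so, register and fuse. Test each polymer, since a buried boundary differs from a substrate or free surface. Layering can turn PMMA cylinders vertical but PS cylinders horizontal, while lamellae can stay vertical yet crisscross.
3. For unlike polymers, try both coating orders, because the lower layer can act as a template. Expect stacked native morphologies first and hybrids as chains mix. Pre-anneal the bottom layer to strengthen its influence.
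4. Anneal at 250 °C and quench pieces below the glass transition after roughly 5, 60, 300 and 1200 seconds. Include single coats of equal thickness and overall composition to isolate the effect of layering. Differences that fade are transient, and those that remain suggest kinetic trapping.
5. Infiltrate the PMMA with metal oxide, remove the polymer and image cross-sections, because top views hide buried structure. Judge orientation and continuity, since layering can matter without leaving a seam.

The evidence is qualitative and covers one or two PS-b-PMMA layers totaling about 75–200 nm on neutral substrates. Separate early ordering of identical coats is inferred. Run your own comparisons for other chemistries, more layers, spin coating or solvent annealing.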